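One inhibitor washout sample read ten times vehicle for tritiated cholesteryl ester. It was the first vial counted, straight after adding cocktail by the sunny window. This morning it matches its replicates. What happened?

That was almost certainly light from the vial rather than extra tritium. Sunlight makes cocktail and plastic vials phosphoresce, and freshly mixed samples can also give off chemiluminescence, especially if they contain alkali or peroxide. Both produce weak signals that land in the tritium window and fade with time. Your first vial went straight from the sun to the detector, while the others waited their turn in the dark.

Tritium has a half-life of about twelve years, so real counts would still be there this morning. Since the vial now agrees with its replicates, there is no reason to suspect a rebound after washout or to repeat the experiment. Use today's reading, ideally from a recount of the whole set with blanks, and keep the original in your records with a note. Compare the next few vials across the two runs too, as they may have been slightly inflated.

If you want confirmation, look at yesterday's output for a luminescence flag or counts piled up at the lowest energies. You can also count a rested blank, leave it by the window for a few minutes, and count it repeatedly. A jump that fades points to sunlight. If nothing happens, mix unlabeled sample with fresh cocktail in dim light and count it immediately to test for chemiluminescence. Static is the remaining possibility, particularly with plastic vials and gloves, and wiping them with a damp tissue or antistatic cloth usually cures it.

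Next time, add cocktail away from the window, mix well, and leave the vials in the dark at counter temperature for at least an hour. Overnight is better for alkaline samples, and it also gives ester time to elute if you count TLC scrapings. Turn on luminescence correction if your counter has it, put a blank at each end of the run, and recount the first sample last. If its two readings agree within counting error, you waited long enough.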